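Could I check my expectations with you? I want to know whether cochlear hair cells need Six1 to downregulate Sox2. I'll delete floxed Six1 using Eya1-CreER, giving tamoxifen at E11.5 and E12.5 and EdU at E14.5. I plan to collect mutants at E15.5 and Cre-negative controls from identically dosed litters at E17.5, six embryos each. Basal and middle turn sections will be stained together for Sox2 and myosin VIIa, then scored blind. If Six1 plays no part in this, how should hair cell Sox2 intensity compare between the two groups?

Let's draw a timeline and follow one future hair cell in the basal turn. When tamoxifen arrives at E11.5 and E12.5, it is a progenitor rich in Sox2. It stops dividing by about E14.5, so it probably takes up little EdU, and begins differentiating around then. At E15.5 it has only just switched on myosin VIIa and still holds plenty of Sox2. Over the following days, it turns Sox2 down while its supporting neighbours keep theirs. A middle-turn cell follows the same path somewhat later.

Now we mark the moments of fixation. We stop the mutant cell at E15.5, near the start of that decline, but give the control cell two more days. Could that gap be too small to matter? Sox2 would have to stay nearly flat between those ages, whereas this is just when it is falling. In the E15.5 middle turn, we may even struggle to find myosin VIIa-positive cells, particularly outer hair cells. Staining together and scoring blind cannot remove that difference.

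We should also ask whether a mutant cell might run late even at the same age. If Six1 loss or the Eya1 driver allele delays differentiation, Sox2 could stay high simply because the cell is immature. That could matter in a corrected experiment, but here it would only add to the two-day gap we have built in.

So, if Six1 plays no part, we should still expect brighter hair cell Sox2 in the E15.5 mutants than in the E17.5 controls, mimicking failed downregulation. We should collect both genotypes at E17.5, preferably as littermates, and compare matched cochlear positions. Adding both at E15.5 and at a later stage would help separate delay from persistent failure, and tamoxifen-treated driver-only embryos would cover the Eya1 allele. With maturity matched and no role for Six1, we would expect similar intensities.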